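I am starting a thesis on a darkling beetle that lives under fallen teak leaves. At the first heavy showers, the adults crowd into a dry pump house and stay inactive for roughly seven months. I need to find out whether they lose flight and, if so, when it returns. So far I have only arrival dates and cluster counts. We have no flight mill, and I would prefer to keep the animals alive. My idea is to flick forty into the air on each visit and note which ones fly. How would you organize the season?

I would build the season around their dislike of getting wet. Flicking may draw no response from dormant beetles that can fly perfectly well, leaving you with months of zeros that look like lost flight. Lamps and bait may be ignored too. Put them somewhere wet that they cannot walk away from.

1. Make an island by laying an earthen tile in a plastic tray and pouring in water to cover half of it. Keep the exposed part wet, with open water between it and every wall. This matters most, since a dry perch removes the motive and a bridge removes the need to fly.
2. Try it first with dormant beetles, and flick a separate batch for comparison. The method rests on descriptive evidence from a single tropical species, so confirm that yours leaves wet surfaces and does not simply cross the water. Flight by either route counts as proof of ability.
3. Time those first departures. There is no standard waiting period, so set yours comfortably longer than the slowest takeoff. Use that limit, the same water depth and the same hour on every visit.
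4. Collect about 20 beetles at random, set them on the island and let them choose whether to go. Run them individually if your analysis assumes independence, because one departure may trigger others.
5. Keep three tallies: flew away, stayed without flying, and entered the water.
6. Return every month until after they have roused, and give each result as fliers out of beetles tested.
7. Should a whole batch stay put, verify the setup with active adults when you can get them, and try a different escape stimulus. Only dissection would justify saying that the muscles have degenerated.

In the thesis, describe the outcome as takeoff ability. You will not know how far they can travel or how many capable beetles declined to leave.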